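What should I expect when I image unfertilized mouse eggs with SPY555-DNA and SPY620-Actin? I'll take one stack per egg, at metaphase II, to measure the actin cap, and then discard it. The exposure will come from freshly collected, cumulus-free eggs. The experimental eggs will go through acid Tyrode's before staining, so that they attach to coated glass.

Cumulative photodamage is the familiar concern, but it matters little with one stack per egg.

Look instead at the step that separates your test specimens from your real ones. Handling meant only to help with mounting can also change labeling, leaving a carefully chosen exposure wrong. Your acid step removes the zona, so I suspect that the experimental eggs will be brighter. If the cap saturates, you will underestimate its enrichment over the remaining cortex.

The basis is one laboratory's report that mouse zygotes label much more strongly with these small dyes after acid removal of the zona. Its cause is unknown, and it isn't established for unfertilized eggs.

To find out, stain intact and acid-treated eggs from one collection side by side. Image them at identical, unsaturated settings, and divide the background-subtracted zona-free intensity by the intact value for each channel. A ratio well above one would confirm the suspicion. Whatever the ratio, choose your final exposure on zona-free eggs.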